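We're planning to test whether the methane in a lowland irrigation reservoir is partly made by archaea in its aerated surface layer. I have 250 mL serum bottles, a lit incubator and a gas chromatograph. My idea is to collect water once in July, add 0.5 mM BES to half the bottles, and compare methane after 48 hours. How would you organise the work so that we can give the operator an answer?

First find out how your water responds to BES. In oxygenated mountain lake water, that dose raises net methane production in something like a third of incubations. Control minus BES then fails as a methanogen estimate, and an unchanged rate could mask inhibition balanced by stimulation. It isn't known whether lowland water does the same, so build in the check.

1. Collect on several dates. A single lake can respond differently from one visit to the next.

2. Each time, prepare triplicate controls and triplicate 0.5 mM BES bottles, and incubate them at reservoir temperature on a day-night cycle.

3. Measure methane at the outset and every 6–24 hours for 96 hours. It can dip before climbing, so your 48-hour endpoint might give the wrong impression.

4. Repeat the comparison in darkness to test for light dependence, and in 0.22 μm filtrate, where a rise would point to abiotic chemistry.

5. Above all, preserve biomass at the beginning and end for mcrA and methanogen 16S rRNA genes and transcripts. Final samples alone can miss early expression. These markers supply no rate, so look for agreement with the gas data.

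6. If you also want to pursue other sources, add a high-light treatment at 500 µmol m⁻² s⁻¹ and compare methane carbon isotopes and transcripts across treatments. Light also inhibits methane oxidation, which makes concentration alone ambiguous. You have a candidate source when methane, isotopes and transcripts all shift relative to the control.

For any date when BES increases production, give the operator no share based on subtraction. When production drops or holds steady, wait for the molecular results. Report support for a methanogen contribution if a drop comes with expressed markers, and direct the search elsewhere if methane forms while markers remain absent.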